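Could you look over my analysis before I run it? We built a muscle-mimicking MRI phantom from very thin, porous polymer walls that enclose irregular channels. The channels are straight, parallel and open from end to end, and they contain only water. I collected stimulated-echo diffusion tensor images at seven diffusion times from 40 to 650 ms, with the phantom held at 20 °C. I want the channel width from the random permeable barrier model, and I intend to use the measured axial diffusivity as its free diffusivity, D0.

Go ahead and fix D0 to your measured axial diffusivity.

That choice causes trouble in living muscle, where the D0 that describes the radial curve appears to be about a tenth below the axial value. Using the axial value there makes fibers look too narrow and too leaky, so D0 needs calibrating. Your channels, however, hold only water and are unobstructed along their length. Diffusion along them is free diffusion of the same liquid that moves between the walls, which is exactly what D0 means. Scaling it down would inflate your widths.

1. Draw a region well inside the phantom, leaving out voxels that overlap the container or the channel ends.
2. At each diffusion time, take the largest tensor eigenvalue as axial diffusivity and the mean of the other two as radial diffusivity. Average each over the region.
3. As a routine acquisition check, confirm that axial diffusivity is flat over time and near 2.0 µm²/ms, the value for water at 20 °C.
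4. Set D0 to the mean axial diffusivity at times above 50 ms.
5. Fit the radial curve for the wall time scale τ and the wall density ζ. Start from several initial guesses, because different pairs can produce very similar curves. Keep the bounds broad, since limits chosen for leg muscle say nothing about polymer walls.
6. Calculate the width as a = 2√(D0·τ)/ζ. With D0 in µm²/ms and τ in ms, the answer is in µm.
7. Inspect the residuals for trends with diffusion time, and repeat the scan to estimate your precision.

Report the width together with D0 and the temperature. If you have an offcut of the material, measure its channels under a microscope as an independent check on how well the model describes your geometry.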